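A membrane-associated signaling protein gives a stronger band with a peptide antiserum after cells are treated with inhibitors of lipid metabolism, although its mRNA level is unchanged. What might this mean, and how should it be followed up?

My first suspicion is that the antiserum recognizes the protein better when it lacks a lipid modification. If the immunizing peptide covers or adjoins a lipidation site, blocking that modification can unmask the epitope and strengthen the band with no change in protein amount. Check whether the peptide lies at or near a myristoylated N terminus, a palmitoylated cysteine or a prenylated C terminus. Some polyclonal sera barely detect a myristoylated protein even after SDS denaturation, and even when glycine 2 is just outside the peptide.

The quickest test is to blot the same samples with an antibody against a distant epitope or a tag placed away from the modification. If that signal stays flat, altered recognition is the likely explanation. Confirm the loss of lipid by metabolic labeling with a clickable analog. For palmitoylation, neutral hydroxylamine should also raise the untreated sample's signal, but it won't remove N-linked myristate or prenyl groups. For myristoylation, compare C-terminally tagged wild-type and nonmyristoylated G2A proteins, looking for a stronger mutant band at equal tag signal.

If both antibodies show an increase, consider extraction next, since a protein released from membranes may be recovered more efficiently in a cleared lysate. Compare cells lysed directly in hot SDS with the soluble and pellet fractions.

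An increase that survives both checks probably reflects slower degradation or increased translation, which a cycloheximide chase and pulse labeling can distinguish. Use a lipidation-site mutant to test whether the effect is direct. If no second antibody exists, targeted mass spectrometry of unmodified internal peptides gives an independent measure of abundance.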